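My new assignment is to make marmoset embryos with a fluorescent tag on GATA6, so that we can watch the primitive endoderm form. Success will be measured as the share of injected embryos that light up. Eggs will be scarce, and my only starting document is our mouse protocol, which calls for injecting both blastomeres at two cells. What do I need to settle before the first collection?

The biggest decision is when to inject, and I shouldn't inherit it from mice. In cynomolgus embryos the mouse ranking reverses: zygote injection yields a much larger positive share than two-cell injection. I might be tempted to wait for four cells, since primate genomes activate later, but in cynomolgus that does worst of all. The ranking comes from CDX2 with Cas9 mRNA and a linear donor, so for marmoset GATA6 it is my working assumption.

I also want to turn down POLQ, which drives an end-joining route that competes with the repair I need. CasRx destroys its RNA and leaves the gene intact, and in cynomolgus embryos this is worth about 25 percentage points. I'll design the guides against the marmoset transcript.

For the donor, I'll purify a linear PCR product with arms of roughly 800 bp. Donor, Cas9 mRNA and CasRx mRNA will each go in at 100 ng/µl, with the GATA6 sgRNA and four POLQ guides at 50 ng/µl each. The first collection gets 1–3 pl per zygote, as soon as I confirm two pronuclei.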